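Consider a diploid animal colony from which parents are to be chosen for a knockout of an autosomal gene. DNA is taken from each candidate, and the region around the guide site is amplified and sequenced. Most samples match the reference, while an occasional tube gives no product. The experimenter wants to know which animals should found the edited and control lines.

A chromosome contributes to a trace only if it holds both primer sites. Let + denote an intact allele and D a deletion removing the target. Genotypes +/+, +/D and D/D supply two, one and zero templates. Sequencing reads the bases without counting templates, so the first two look identical, and the third looks like a technical failure.

It follows that a repeated blank is a possible genotype whenever an unlinked locus amplifies from the same DNA. Test neighboring exons to find the extent of the loss.

If D has frequency q under random mating, blanks occur at q² and carriers at 2q(1−q). Supposing q = 0.1, only 1% of animals are blank while 18% are carriers. The chance of seeing no blanks among 30 is then 0.99³⁰, about three in four, so their absence clears nobody.

Only a test that separates one copy from two can qualify a founder. With a locally validated quantitative or digital PCR assay, calculate R = target copies / copies of a single-copy autosomal reference. The three genotypes predict 1, 0.5 and 0. Breed only males and females with correct sequence and R near 1.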